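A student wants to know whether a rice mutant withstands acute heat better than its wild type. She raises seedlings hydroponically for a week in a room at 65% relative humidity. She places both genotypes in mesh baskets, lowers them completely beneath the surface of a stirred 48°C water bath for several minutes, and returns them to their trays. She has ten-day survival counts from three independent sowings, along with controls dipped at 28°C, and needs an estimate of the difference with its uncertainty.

Begin with the ways a seedling can die. Heat can injure its cells directly. During days in hot air, it can also dehydrate, because transpiration can exceed uptake even when the roots stand in solution. Counts from such treatments mix water retention with other tolerance, and two humidities are needed to help separate them. Here the entire shoot is underwater for the few minutes of heating, so it cannot transpire. The usual comparison of proportions applies.

First, each seedling either lives or dies. If k of n survive, the estimated survival probability is p = k/n. Calculate this for each genotype in each sowing.

Second, inspect the controls. If essentially all survive, deaths can be attributed to the heat treatment rather than to dipping and handling. Check also that the heated groups are not all dead or all alive, since either outcome would hide a difference and call for a different exposure time.

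Third, plants from one sowing share a growth history and a bath, so their fates tend to shift together. Subtracting within a sowing removes much of that shared variation. This gives d = p(mutant) − p(wild type).

Fourth, the sowings are independent, so estimate the effect by their mean, m = (d₁ + d₂ + d₃)/3.

Fifth, their scatter measures repeatability. The standard deviation is s = √[Σ(d − m)²/2], and the standard error of the mean is s/√3.

Sixth, three differences leave two degrees of freedom. If they are roughly normally distributed, the 95% confidence interval is m ± 4.30 × s/√3.

An interval wholly above zero supports better survival of acute heat shock in the mutant. An interval spanning zero leaves the question open, and further sowings would improve the precision. She can report the estimate with the bath temperature and exposure time, without adding a humidity treatment.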